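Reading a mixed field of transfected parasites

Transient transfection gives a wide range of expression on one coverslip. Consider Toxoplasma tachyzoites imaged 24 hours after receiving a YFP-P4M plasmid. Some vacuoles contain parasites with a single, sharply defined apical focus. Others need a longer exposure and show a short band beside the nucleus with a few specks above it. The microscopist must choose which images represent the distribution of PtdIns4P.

A lipid probe's concentration can change the organelles as well as the brightness of the picture. P4M grips PtdIns4P tightly, and at high levels it causes dense granule cargo to collect in a cluster of abnormally small vesicles. The sharp focus is usually this cluster, although its position suggests the Golgi. Choosing images for their contrast therefore favours the most disturbed cells, and those cells still grow normally.

Let the cargo determine the choice. Stain the coverslip and an untransfected control for GRA3, and divide the transfected cells into classes by total YFP fluorescence. For each class, record from the GRA3 image whether granules are dispersed, clustered or absent. Take representative pictures only from classes that resemble the control. Then repeat with the low-affinity probe GOLPH3 under the same rule, using TgSORTLR to identify the trans-Golgi.

If they pass this test, the faint band and specks support Golgi and post-Golgi pools, though not their relative abundance. A focus that gathers normally scattered GRA3 should be labelled as induced by the probe.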